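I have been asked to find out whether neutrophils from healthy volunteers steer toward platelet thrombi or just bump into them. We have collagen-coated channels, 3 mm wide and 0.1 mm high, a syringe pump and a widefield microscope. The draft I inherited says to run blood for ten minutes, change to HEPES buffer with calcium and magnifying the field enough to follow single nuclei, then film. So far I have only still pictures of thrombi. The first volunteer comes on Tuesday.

The buffer change has to go. Healthy neutrophils crawl upstream while blood flows and thrombi grow. Washing slows them and removes that preference, even with calcium and magnesium present, and stopping the pump does likewise. I could wrongly conclude that they never steer. Growing thrombi probably shed attractant plumes, although these have only been modeled.

So I need enough blood for thirty uninterrupted minutes at 100 s⁻¹. Q = γwh²/6 gives 30 µL/min, or 0.9 mL plus dead volume. I will coat with 0.2 mg/mL fibrillar collagen and use hirudinated blood within three hours, adding 1 µM DiOC6 and 2 µg/mL Hoechst directly.

I will film the last twenty minutes and outline the thrombi repeatedly as they enlarge. After excluding rolling cells, I will measure speed, step angles to the flow and distance to the nearest thrombus edge. Steering should show as an upstream bias and shorter distances than equally many randomly placed tracks of matching length and speed.

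The washout evidence is thin, so a separate rinsed channel will tell me how much it matters here.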